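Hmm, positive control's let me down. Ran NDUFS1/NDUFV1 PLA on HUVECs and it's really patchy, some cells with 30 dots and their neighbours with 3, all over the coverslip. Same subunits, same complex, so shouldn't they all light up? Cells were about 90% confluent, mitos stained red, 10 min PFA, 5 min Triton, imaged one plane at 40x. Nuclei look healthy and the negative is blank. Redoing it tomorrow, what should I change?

Yes, they should all light up, and my best bet is uneven permeabilization. Both subunits face the matrix, so five minutes of Triton may leave them poorly accessible, especially in a nearly confluent monolayer. The single plane probably adds to the spread.

1. Today, I'd take z-stacks of the existing coverslip at 0.5 µm steps through about ten rich and ten poor cells. If the counts even out, it was sampling. If the poor cells simply have fewer mitochondria, normalizing to mitochondrial area should help.
2. Tomorrow, I'd keep the fixation and compare the current Triton step with 0.2% and 0.5% for 15 minutes, using cells at 60 to 70% confluence if available.
3. If your red stain is MitoTracker, I'd leave it off those coverslips, since the CM-H2XRos form can lower PLA counts. Whether it causes patchiness is uncertain, so load one extra coverslip at the current Triton step for comparison and localization.
4. Alongside, I'd stain for each antibody by ordinary immunofluorescence. Patchy staining in cells with good red mitochondria points to access, whereas even staining points to the PLA steps.
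5. In that case, I'd use about 40 µl per square centimetre in a humid chamber and drain off wash buffer before adding the enzymes, without letting the cells dry. This is less likely, since coverage problems usually affect whole regions.

If stronger Triton doesn't help, the fallback is five minutes in methanol at −20 °C after PFA. Whichever condition wins needs its own negative, and the experimental pair should get the same treatment.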